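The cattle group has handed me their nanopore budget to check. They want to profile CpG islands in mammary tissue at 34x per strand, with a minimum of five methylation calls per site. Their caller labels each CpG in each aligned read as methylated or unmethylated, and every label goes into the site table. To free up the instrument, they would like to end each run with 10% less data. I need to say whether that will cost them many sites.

Would a 10% cut hit islands especially hard? It can when calls are discarded for low confidence, since those failures gather at particular sites and can empty them despite good depth. Here, though, every call is counted. Ending the run early just supplies fewer reads, regardless of how hard any CpG is to call. The ordinary coverage calculation applies. I'll lower the mean to 30.6x, use a negative binomial with their usual dispersion, and compare the probability of fewer than five calls at both depths. I expect very little extra loss.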